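How can a large effect leave a blot unchanged? I've been reading about the kinase Akt, which binds a tiny fraction of certain protein complexes. Collect all those complexes and their composition looks constant. Collect only those attached to Akt and the change appears. Any pooled measurement can drown its one responsive part.

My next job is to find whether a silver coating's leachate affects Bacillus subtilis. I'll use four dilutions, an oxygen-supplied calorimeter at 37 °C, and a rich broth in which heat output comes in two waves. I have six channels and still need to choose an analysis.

I too have distinct components that a summary could blur, letting stable or opposing ones mask a change. The first wave could be my unaffected bulk, and the second my Akt-bound minority. If so, the early growth rate would wrongly clear the coating. That's only a suspicion for this organism.

I can't physically fish out the sensitive part, so the curve must separate it. An inhibitor may spare initial growth yet alter a later phase, or shift maximal rate and affinity in offsetting directions. I'll plot heat flow against cumulative heat and fit each wave for maximal rate and apparent nutrient affinity, after checking that heat follows biomass. I'll look for residual scatter below about 1.5% of peak power, then compare both parameters with the control, wave by wave.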